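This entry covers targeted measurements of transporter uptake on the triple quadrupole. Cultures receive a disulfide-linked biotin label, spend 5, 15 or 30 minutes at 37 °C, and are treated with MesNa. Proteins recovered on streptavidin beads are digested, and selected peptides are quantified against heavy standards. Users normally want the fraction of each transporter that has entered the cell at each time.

Include a labeled, never-warmed, stripped culture in every series. Heavy standards cannot distinguish internalized protein from surface protein that kept its biotin.

1. Measure that control's residual, r, and background-subtracted uptake, f, as fractions of unstripped signal. Use flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Other labs' values may not transfer.
2. Calculate the contaminating share, r(1 − f)/[f + r(1 − f)]. Early points suffer most: with 3% uptake, a 1% residual supplies about a quarter of the signal.
3. If that matters, follow stripping and iodoacetamide quenching with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes at 0–4 °C. Intact membranes shield the internal pool.
4. Wash five times before lysis, because carried-over streptavidin lowers recovery.
5. Titrate until the control resembles unlabeled cells while warmed cells retain internal staining, because the block has had little independent validation.
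6. Process the control identically and subtract it for each peptide before dividing by the unstripped total. Flag values near background, since they cannot establish uptake.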